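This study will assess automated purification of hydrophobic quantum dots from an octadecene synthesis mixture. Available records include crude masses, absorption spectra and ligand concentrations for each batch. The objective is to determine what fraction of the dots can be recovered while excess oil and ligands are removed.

Recovery will be evaluated after loading crude with methanol onto nonporous, octadecyl-silanized beads. Retention requires a separate oil phase that wets the packing, so ethanol loading is excluded: its precipitates lack adhesion. Washes will be 2 VE of methanol and only then 0.5 VE of the more strongly extracting ethanol, where VE elutes 99.5% of a dye pulse. Following hexane elution, we will calculate the product-to-feed ratio of dilution-corrected first-exciton absorbance times volume. Because supporting evidence is narrow, each formulation must first yield fluorescent beads in a shake test.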